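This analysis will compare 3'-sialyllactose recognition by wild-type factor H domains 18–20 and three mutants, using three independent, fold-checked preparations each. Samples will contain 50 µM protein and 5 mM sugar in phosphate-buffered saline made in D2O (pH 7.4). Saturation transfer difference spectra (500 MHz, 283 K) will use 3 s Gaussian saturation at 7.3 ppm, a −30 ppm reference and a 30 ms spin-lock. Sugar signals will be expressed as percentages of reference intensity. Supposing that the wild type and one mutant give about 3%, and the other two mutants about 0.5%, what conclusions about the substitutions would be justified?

My first question is whether the pulses could saturate the sugar directly. Its carbon-bound protons lie at about 5.2 ppm and below, over 1,000 Hz from the irradiation, and its amide proton will have exchanged in D2O. Ordinary selective Gaussian pulses are far narrower than that. Direct saturation would also be the same in every tube, so it could contribute at most the 0.5% seen with the weakest mutants and cannot explain the sixfold difference.

Next I wonder whether a substitution could change transfer without weakening binding. Removing an aromatic residue would remove some of the protons irradiated at 7.3 ppm. However, a roughly 21 kDa protein tumbles slowly in cold D2O, and 3 s allows spin diffusion from its many remaining aromatics. A modest change is plausible, but a sixfold loss from this alone is unlikely. If a binding-site aromatic was replaced, aliphatic irradiation would be an easy check.

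Much tighter binding can also reduce the signal by slowing ligand turnover. This is a weak, rapidly exchanging glycan interaction, though, so the off-rate would have to fall by orders of magnitude in two separate mutants. Lower occupancy is much more likely, particularly with folding checked across independent preparations.

I would conclude that the two substitutions giving 0.5% substantially impair 3'-sialyllactose recognition, consistent with those residues contributing to the site or its local shape. The mutant giving 3% retains recognition under these conditions, although 5 mM sugar could partly conceal a modest affinity change. I wouldn't convert the sixfold signal loss into a sixfold Kd change, which needs a titration using initial build-up rates, or claim that it proves direct contact. Whether 0.5% represents residual binding or background would be settled by comparison with the noise and a sugar-only spectrum.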